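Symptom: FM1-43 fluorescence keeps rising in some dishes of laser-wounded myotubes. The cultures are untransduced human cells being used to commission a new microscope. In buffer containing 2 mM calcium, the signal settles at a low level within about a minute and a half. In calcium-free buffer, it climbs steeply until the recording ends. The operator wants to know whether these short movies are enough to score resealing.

Set your scoring boundaries from the two buffer conditions, and then classify the traces as usual. Subtract the background, align the curves to the moment of wounding, and call a low plateau repaired and a large sustained rise unrepaired. For each buffer, report unrepaired cells as a share of all wounded cells. Resealing requires calcium, so the climbing signal shows that the negative control works.

Short movies become unreliable when a repair protein is only partly knocked down. Something like half the curves may then fall between the two patterns, probably because depletion is uneven. That calls for locating each cell on a gridded dish and scoring its presence an hour later. With annexins, it can also mean delaying the shRNA until differentiation is under way so that the cells fuse.

These cultures received no shRNA and their curves are distinct, so neither measure is needed. Findings on intermediate traces vary among laboratories, so overlay your individual curves to confirm the separation whenever conditions change.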